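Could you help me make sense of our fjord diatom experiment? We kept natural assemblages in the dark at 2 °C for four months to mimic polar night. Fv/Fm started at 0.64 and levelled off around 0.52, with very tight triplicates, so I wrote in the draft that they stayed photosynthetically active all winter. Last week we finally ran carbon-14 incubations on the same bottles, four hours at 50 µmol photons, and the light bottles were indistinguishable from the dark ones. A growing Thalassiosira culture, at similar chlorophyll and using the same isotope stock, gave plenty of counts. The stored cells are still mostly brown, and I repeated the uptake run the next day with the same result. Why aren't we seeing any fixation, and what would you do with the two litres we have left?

My best bet is that the cells have largely stopped photosynthesising, and Fv/Fm hid it. The ratio describes the potential efficiency of whatever photosystem II still fluoresces, so after months of darkness it can stay near 0.5, with tight replicates, even without measurable electron transport. How often this happens in diatoms is uncertain. Alternatively, the Calvin cycle may need longer than four hours to restart, particularly in resting cells. I would change the draft to "Variable fluorescence remained detectable, but this alone does not establish active photosynthesis", and report the uptake result.

Many polar diatoms resume fixation within hours, though, so the second possibility is that few cells survived. Fv/Fm can stay respectable as the living population shrinks, and pigment persists in cold darkness. Check whether raw Fm minus Fo fell over winter at the same gain, and read a filtered blank, since the tight plateau means little if the signal was near background.

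The third is the incubation itself. Your control clears the isotope, but 50 µmol photons or any warming could stress cells this dark-adapted. Look at the raw counts too, because high dark values from bacteria or leftover inorganic label could hide slight uptake.

The quickest test is a rapid light curve on a few millilitres at 2 °C, starting in weak light, with your Thalassiosira as a positive control. At each step, calculate relative electron transport as 0.5 × irradiance × (Fm′ − F)/Fm′. Call the cells photosynthetically active only if transport is measurable, and only for that date. Clear transport would point to carbon fixation or the incubation as the problem, while undetectable transport could mean dormancy or death. Alongside it, count intact cells and spores, using SYTOX Green with a heat-killed control to estimate the dead fraction.

I would then keep 500 mL dark, use 300 mL for baseline chlorophyll, counts and frozen filters for Rubisco, and split 1.2 L among three bottles at 2 °C and 5 to 10 µmol photons, adding nutrients if depleted. Measure Fv/Fm, light curves, cell numbers and light and dark carbon-14 uptake at 0, 1, 3 and 7 days, using 10 to 20 mL subsamples and acidifying the carbon-14 ones thoroughly.

Transport and fixation returning before cell numbers rise indicates reactivation, whereas recovery only alongside growth suggests a few survivors. If nothing happens, keep the bottles lit for another month before calling them dead. Start a dilution series in enriched seawater now to estimate how many can regrow.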